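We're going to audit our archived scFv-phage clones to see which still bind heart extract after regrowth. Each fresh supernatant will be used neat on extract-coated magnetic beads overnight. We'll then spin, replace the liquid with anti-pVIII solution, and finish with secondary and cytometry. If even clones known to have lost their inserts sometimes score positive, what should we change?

You would be applying one pass mark to preparations of unmeasured strength. The stronger a preparation, the more it leaves behind through mere stickiness, and a general-purpose label displays that residue too.

Clones without inserts still make pVIII-coated particles, sometimes abundantly. After a preliminary spin, background can grow higher and more erratic between 10^9 and 10^10/mL, so your audit could approve useless stocks.

Drop that first spin. Pipette anti-pVIII into the overnight mixture to 1 µg/mL, shake for an hour at room temperature, and only afterwards pellet the beads and wash once in PBS. This can hold background down across titres while leaving binders visible, probably because unbound phage mop up antibody that would otherwise label the residue. Before repeating the audit, compare both orders on insert-free phage at 10^8 to 10^10/mL, alongside a trusted binder, and keep the one with the most even baseline.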